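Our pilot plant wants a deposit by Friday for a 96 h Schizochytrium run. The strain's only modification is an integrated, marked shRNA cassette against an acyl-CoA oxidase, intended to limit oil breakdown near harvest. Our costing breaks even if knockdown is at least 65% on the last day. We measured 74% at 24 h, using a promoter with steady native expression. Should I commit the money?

Most people would compare 74% with 65% and pay. However, shRNA repression in Schizochytrium slips during cultivation even with such a promoter, possibly because the cells lack RNA-dependent RNA polymerase. Budget on the early value minus about 20 points, which gives 54% and misses break-even. That allowance rests on thin evidence, so also cost losses of 5–35 points, leaving 39–69%. Because this range straddles your threshold, first measure target mRNA against the parent in 96 h bench cultures. Ask for an extension, and pay only if late knockdown clears 65%.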